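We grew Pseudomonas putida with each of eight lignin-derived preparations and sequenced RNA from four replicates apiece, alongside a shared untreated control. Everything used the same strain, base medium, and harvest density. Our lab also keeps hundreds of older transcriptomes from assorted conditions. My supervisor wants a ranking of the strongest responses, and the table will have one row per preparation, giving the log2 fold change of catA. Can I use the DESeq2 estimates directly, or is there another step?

You can use them directly. An extra step becomes useful when you rank different genes against one another to find unusually responsive pathways. Bacterial genes differ in transcriptional plasticity, meaning how much their expression varies across conditions generally. Wide-ranging genes tend to dominate such rankings, so one estimates that variability from a large same-species collection and regresses it out of the fold changes.

Every row in your table is catA in the same strain. However variable that gene is, its plasticity is the same for all eight preparations and cannot favor one of them. You do not need the older transcriptomes for this comparison.

Fit all the samples in one DESeq2 model, including batch if relevant, and extract each preparation's contrast with the control. Order the catA estimates and show their confidence intervals. If you want to claim that one preparation induces it more than another, test that pair directly and correct for multiple comparisons, since neighboring ranks may differ only through replicate noise.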